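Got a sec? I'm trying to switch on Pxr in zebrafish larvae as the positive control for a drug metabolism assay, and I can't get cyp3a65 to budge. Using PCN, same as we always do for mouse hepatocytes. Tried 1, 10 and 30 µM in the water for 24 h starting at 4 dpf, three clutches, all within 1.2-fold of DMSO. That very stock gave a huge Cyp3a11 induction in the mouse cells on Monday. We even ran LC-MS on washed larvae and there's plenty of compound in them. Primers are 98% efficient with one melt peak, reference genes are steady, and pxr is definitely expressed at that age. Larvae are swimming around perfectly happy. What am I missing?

You're most likely missing a species difference. PCN is an excellent rodent PXR agonist, but the ligand-binding pocket varies greatly between species, and it's a weak or unreliable activator of zebrafish Pxr. Your checks already cover the stock, uptake and qPCR, so I wouldn't push the dose.

Try pregnenolone at 1, 3 and 10 µM, which induces cyp3a65 through Pxr in developing zebrafish. Run clotrimazole alongside at about 0.1, 0.3 and 1 µM. It activates the zebrafish receptor well, but watch for toxicity, and remember that it inhibits CYP3A enzymes if your final readout is metabolism. Keep your 24-hour exposure from 4 dpf, three clutches and matched DMSO at 0.1% or less. Expect perhaps a few-fold induction, well short of your mouse response.

If both are flat, sample at 6 hours and try another wild-type strain, since zebrafish pxr alleles vary. An Ahr agonist such as beta-naphthoflavone can help check that cyp3a65 is inducible at all, because Ahr2 also regulates it, though that won't serve as your Pxr control. Once something works, loss of induction in pxr crispants or mutants would confirm the route.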